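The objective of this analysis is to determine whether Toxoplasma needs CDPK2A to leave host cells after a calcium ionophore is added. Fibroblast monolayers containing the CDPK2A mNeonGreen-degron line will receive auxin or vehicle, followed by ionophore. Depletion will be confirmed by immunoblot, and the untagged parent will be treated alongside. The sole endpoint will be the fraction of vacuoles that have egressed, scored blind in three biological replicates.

The primary comparison will be auxin against vehicle within the tagged line. That comparison misleads for 3D gliding, where this line is already impaired without auxin and depletion adds nothing. Our endpoint, however, is ionophore-induced egress, which does respond to depletion in this fluorescent line, so the tag does not conceal the answer. We will calculate the difference in egressed fraction for each replicate and report its mean and confidence interval, with the parent's values alongside. The study will proceed with the existing line, without retagging.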